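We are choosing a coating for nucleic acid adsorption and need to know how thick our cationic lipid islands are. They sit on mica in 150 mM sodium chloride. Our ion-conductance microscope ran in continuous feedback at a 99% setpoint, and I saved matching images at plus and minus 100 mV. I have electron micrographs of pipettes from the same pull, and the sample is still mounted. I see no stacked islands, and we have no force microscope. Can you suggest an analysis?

Above all, model the pipette's standoff over each surface and remove it from the step. Standoff is greatest near zero charge and shrinks for either sign, so the mean of your two heights can remain nanometres wrong.

1. Level and align the images, subtract them, and read Δh = h(−100) − h(+100) from the histogram peak separation.
2. Convert this to charge contrast: σ_island − σ_mica ≈ 5.8 Δh, in mC/m² with Δh in nm. The factor suits your settings and inner radii of 10–50 nm.
3. Simulate axisymmetric Poisson–Nernst–Planck approach curves for your pipette geometry across ±50 mC/m², meshing below the Debye length near surfaces. These give the standoff d(σ, V).
4. Record repeated approaches over bare mica at both biases in quick succession. Match their standoff difference to the simulation to find σ_mica, and hence σ_island.
5. Compute thickness as h(V) − d(σ_island, V) + d(σ_mica, V).

Report this as an estimate alongside both raw heights. Agreement between corrected polarities is largely built in, so seek stacked islands or borrowed force microscope time for verification.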